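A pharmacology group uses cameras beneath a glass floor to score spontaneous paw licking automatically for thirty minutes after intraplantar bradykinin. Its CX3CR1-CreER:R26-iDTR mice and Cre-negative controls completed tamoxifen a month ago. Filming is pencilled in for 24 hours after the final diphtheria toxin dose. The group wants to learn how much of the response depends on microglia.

**Why might this schedule mislead?**

Dorsal root ganglion macrophages stay vulnerable to toxin despite the month's gap. They can promote pain, so their loss could be mistaken for a microglial effect.

**When should injection and filming happen?**

Both belong three days after the final dose, when these macrophages have repopulated but spinal microglia are still scarce.

**What demonstrates selectivity?**

Behaviour cannot, and the timing has limited support. Stain cord, ganglia and paw skin from the filmed mice, looking for few microglia alongside control numbers of macrophages in both peripheral tissues.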